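Dear student,

A physiologist would naturally assume that an anaesthetised mouse lacking sympathetic nerves responds weakly to a heat-inducing drug because its brown fat is defective. Yet the fat can be normal. The missing nerves probably also sustain oxygen delivery under anaesthesia.

An immunologist can be caught similarly. A mutation that fills a hole in HIV's sugar covering shuts out antibodies to the hole, but also those to an adjacent patch. The mechanisms differ, but each time two losses are booked as one. Now consider your plan.

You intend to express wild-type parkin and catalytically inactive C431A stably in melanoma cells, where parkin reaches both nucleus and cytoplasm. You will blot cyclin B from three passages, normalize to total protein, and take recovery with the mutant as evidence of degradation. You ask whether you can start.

You too are relying on a single lesion, which may take a second function with it. Nuclear parkin can repress transcription, and that is your oxygen supply, or your adjacent patch. Lose it, and restored synthesis will look like prevented destruction.

In glioblastoma cells, C431S impairs cyclin mRNA repression. Your substitution and cells are untested, but I would expect similar trouble. Before starting, add catalytically intact parkin with an N-terminal nuclear export signal, plus a vector control. Check its location and match wild-type expression to it. If it loses mRNA repression but still lowers cyclin B protein, degradation probably contributes, and you should follow up with a ubiquitination assay.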